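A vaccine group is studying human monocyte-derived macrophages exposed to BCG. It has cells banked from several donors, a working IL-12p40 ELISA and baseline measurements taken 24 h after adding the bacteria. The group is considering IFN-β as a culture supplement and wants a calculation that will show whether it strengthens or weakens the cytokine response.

Begin with what fills the well. The ELISA measures accumulated p40, which depends on the cells' state when they meet bacteria and on the restraint they experience afterward. Interferon may alter both. As a working model, write:

C(t) = B × P(t) × S(t).

Here t is the time by which IFN-β precedes bacteria, B is untreated output, P represents possible priming, and S represents suppression, including that from IL-10. Priming remains an unproven mechanism.

Predicting a fall from increased IL-10 silently assumes that P never outweighs S. Yet in mouse macrophages with M. tuberculosis, IFN-β lowers p40 and TNF-α near infection and raises them when given 8–12 h ahead, while increasing IL-10 in both cases. That evidence is slender and may not transfer to human cells with BCG. The procedure follows from the model.

1. Because C depends on t, add a fixed dose at 12, 8, 4, 2 and 0 h before BCG. Use one infection time, one harvest and consistent washing.
2. To cancel B, divide by the same donor's matched BCG-only wells: R(t) = C(t)/B. Values below one mean suppression, and values above one mean enhancement.
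3. Estimate R and any crossing of one from independent donor experiments. Claim reversal only if simultaneous addition suppresses in the same experiment.
4. Measure TNF-α, IL-10 and IL-1β as well, since each can follow a different curve.
5. Repeat each schedule under IL-10 receptor blockade. Blockade can raise B, so give those wells their own blocked control and compare ratios.
6. Test type I IFN receptor loss separately. Endogenous interferon is already inside B, so R cannot predict its removal. In the mouse system without added IFN-γ, deletion lowers p40 and TNF-α.

Even a large R establishes neither bioactive IL-12p70 nor better vaccine protection.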